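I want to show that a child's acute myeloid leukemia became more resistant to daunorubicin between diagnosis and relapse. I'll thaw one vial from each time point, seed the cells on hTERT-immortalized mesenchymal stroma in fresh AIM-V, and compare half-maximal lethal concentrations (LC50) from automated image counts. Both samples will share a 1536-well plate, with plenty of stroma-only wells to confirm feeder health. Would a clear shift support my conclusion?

The usual approach is to let stroma-only wells vouch for the feeder, but they stay intact even when an added leukemia sample detaches it. Even aliquots from one patient can behave differently, so I could end up comparing an intact culture with a clumped one. LC50 values from strongly detached fresh-medium cultures agree poorly with those in conditioned medium. Detachment is the likely reason, though that isn't established.

My plan therefore needs an inspection of both cocultures, before dosing and at readout, for holes and dense mixed clumps. If both hold, I can compare them as intended.

If either lifts strongly, I'll repeat both time points, splitting each thawed aliquot between fresh and conditioned medium on one plate. I'll make the latter by rinsing separate stroma at 70% confluence with PBS, incubating it in AIM-V for three days, and centrifuging the collected medium. Each well gets 5,000 cells in 2 µL on top of its 4 µL.

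That markedly reduces detachment without guaranteeing an intact layer. I'll claim increased resistance only from intact cocultures compared in the same medium.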